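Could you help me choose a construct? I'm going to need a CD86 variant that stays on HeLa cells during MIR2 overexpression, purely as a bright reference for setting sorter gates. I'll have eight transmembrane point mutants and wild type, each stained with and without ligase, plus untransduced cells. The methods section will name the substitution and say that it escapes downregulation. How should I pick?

Pick directly from your staining. Resistant point mutants can mislead when they are taken to show that a ligase requires the native residues. You only need a variant that escapes, and your assay measures exactly that.

After two days of ligase expression, calculate susceptibility as 1 − (log P − log B)/(log M − log B), where P, M and B are the geometric means with ligase, without it and in untransduced cells. Choose a brightly staining mutant with a score near zero, and set your gates with it.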